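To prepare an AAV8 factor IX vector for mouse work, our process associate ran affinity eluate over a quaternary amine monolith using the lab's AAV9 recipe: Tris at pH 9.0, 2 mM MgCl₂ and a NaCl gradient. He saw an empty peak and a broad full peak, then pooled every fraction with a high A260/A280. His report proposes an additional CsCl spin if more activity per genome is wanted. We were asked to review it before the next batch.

The most useful revision is to raise MgCl₂ to 10 mM. Magnesium changes what the column separates, beyond any stabilizing role. At 10 mM, AAV8 capsids that have externalized their negatively charged VP1-unique region (VP1u) emerge as their own late peak. The 2 mM borrowed from AAV9 has not been verified for AAV8, so his broad peak may include them. Neither absorbance nor CsCl will pick out the full ones, because they contain the same DNA and band with normal vector.

The next batch should be handled in this order.

1. Mix buffer A from 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. Buffer B has the same composition plus 1 M NaCl.
2. Lower the feed's conductivity by diluting it in A made without magnesium. Use complete A before and after loading.
3. Elute linearly to around 250 mM NaCl and finish with a strip. Empties should come first, then the main full population, then the late one.
4. If the last two overlap, scout 2, 5 and 10 mM magnesium at small scale on this column.
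5. Keep the main full peak, drawing its boundaries from elution position. The late peak can contain both full and empty capsids, so the absorbance ratio is insufficient.
6. Bring fractions to neutral pH without delay, as several days in alkali also increase the retention of normal capsids.
7. Verify that each fraction keeps its elution conductivity on reinjection. Assay undenatured particles with a VP1u antibody, including a positive control held at 60°C for 15 minutes.
8. Compare factor IX expression over several matched genome doses.

The report should not label the late peak simply as deamidated, since such particles carry only slightly more deamidation. Their potency deficit rests on limited cell culture evidence and could arise from either change. Removing a sixth of the genomes would raise activity per genome by about 20% at most.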